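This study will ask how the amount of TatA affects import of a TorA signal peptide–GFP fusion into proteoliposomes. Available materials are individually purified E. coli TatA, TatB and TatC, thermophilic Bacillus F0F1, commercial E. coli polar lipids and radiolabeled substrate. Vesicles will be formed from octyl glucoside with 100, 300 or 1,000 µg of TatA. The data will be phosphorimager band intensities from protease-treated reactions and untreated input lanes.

All TatA comparisons will use vesicles supplemented with purified E. coli MPIase. This glycolipid apparently recruits precursors ahead of TatC, and commercial lipids cannot be trusted to provide it. With only the listed materials, every condition would sit near background.

Preparation. We will sonicate 13 mg of lipid at 20 mg/mL in 50 mM HEPES-KOH, pH 7.5, with 1 mM dithiothreitol, then solubilize it in 5% octyl glucoside for 15 minutes on ice. After stirring with 200 mg of Bio-Beads SM-2 for 30 minutes at 4°C, we will add 1 µM F0F1, 100 µg each of TatB and TatC, and the assigned TatA. Cold mixing will continue for at least three hours before bead removal and centrifugation at 170,000 × g for one hour.

Supplementation. Donor liposomes will provide one fifth of the final phospholipid. To reach 5% each of MPIase and dioleoylglycerol, they must carry 5% ÷ 0.2 = 25% of each. Three freeze–thaw–sonication cycles will fuse the populations, followed by 0.4 µm extrusion.

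Assay. Vesicles will receive substrate, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C. Digestion with 0.5 mg/mL proteinase K for 20 minutes at 25°C will precede trichloroacetic acid precipitation and electrophoresis.

Outcome. Transport equals protected precursor plus protected mature protein, divided by input, with loading corrected. Leader peptidase may be too dilute to process the substrate, so a mature-only score could miss real import. Cosedimentation will not count, since binding occurs without transport.

Validity. Protection must collapse with diacylglycerol-only donors, without TatABC, without F0F1, with a protonophore, with detergent during digestion, and with a twin-lysine signal.

Interpretation. We anticipate low activity and only a slight benefit from extra TatA. Support for supplementation comes from a single laboratory, and 5% is not an established optimum, so we will also check neighboring doses.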